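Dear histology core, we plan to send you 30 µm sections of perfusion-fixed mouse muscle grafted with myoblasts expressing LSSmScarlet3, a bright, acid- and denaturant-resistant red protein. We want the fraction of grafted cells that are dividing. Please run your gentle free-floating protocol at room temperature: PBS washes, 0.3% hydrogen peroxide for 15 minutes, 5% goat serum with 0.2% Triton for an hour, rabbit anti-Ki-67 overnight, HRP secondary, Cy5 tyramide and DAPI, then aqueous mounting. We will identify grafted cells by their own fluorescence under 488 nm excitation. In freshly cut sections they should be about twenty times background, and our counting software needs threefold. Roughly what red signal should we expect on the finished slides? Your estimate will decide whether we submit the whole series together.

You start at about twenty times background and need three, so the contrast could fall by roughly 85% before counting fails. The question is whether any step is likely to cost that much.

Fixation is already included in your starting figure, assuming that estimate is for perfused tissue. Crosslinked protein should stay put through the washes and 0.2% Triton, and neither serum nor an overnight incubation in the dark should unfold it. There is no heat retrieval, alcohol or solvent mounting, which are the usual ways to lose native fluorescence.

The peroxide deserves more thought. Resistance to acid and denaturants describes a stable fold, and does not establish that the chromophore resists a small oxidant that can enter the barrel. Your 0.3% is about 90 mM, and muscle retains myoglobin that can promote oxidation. Does fifteen minutes limit the harm? Peroxide crosses a 30 µm section in seconds and vastly outnumbers the reporter, so every molecule is exposed for practically the whole step. The block is called gentle because it spares tissue and antigens, which is no promise about a chromophore. Oxidation is also unlikely to reverse on washing.

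Those facts make serious loss possible, but they cannot tell us its size. Limited experimental evidence on large Stokes shift red proteins indicates that this dose can extinguish them, and the denaturant-resistant LSSmScarlet variants are no exception. The exact residue in fixed muscle is less certain, and only imaging a section before and after treatment would give it.

You should expect essentially no usable red signal, and I am fairly sure it would fall short of threefold. Please do not submit the series with the protocol as written. Instead, have us detect Ki-67 with an Alexa 647 secondary, leaving out both the block and the tyramide reaction so that the graft never meets peroxide. Send one spare grafted section through that version first, and let the others follow once your software finds the same red cells before and after staining.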